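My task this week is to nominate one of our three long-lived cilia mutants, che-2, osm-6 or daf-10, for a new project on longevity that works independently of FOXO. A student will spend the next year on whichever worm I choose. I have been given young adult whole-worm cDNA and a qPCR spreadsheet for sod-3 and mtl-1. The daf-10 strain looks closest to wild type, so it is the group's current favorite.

I must measure DAF-16-repressed targets before calling anything independent. In daf-10, longevity largely needs daf-16 despite flat sod-3 and mtl-1, and the signature is mainly downward. I'll run dod-24, dod-17 and C32H11.4, averaging their −ΔΔCt separately from induced genes. They also answer to DAF-12, so I'll cross each strain to daf-16 and daf-12 nulls, compare doubles with single nulls, and see where the decrease shrinks. These markers may not transfer between mutants. I'll nominate a strain only if it still extends lifespan without daf-16.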